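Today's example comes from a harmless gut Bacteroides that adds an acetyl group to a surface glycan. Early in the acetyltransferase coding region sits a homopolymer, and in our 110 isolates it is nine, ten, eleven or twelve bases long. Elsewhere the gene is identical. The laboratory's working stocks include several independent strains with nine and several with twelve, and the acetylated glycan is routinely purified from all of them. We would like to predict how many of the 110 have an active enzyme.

Nine and twelve keep the reading frame, while ten and eleven break it near the beginning. Before turning that into a count, ask whether any in-frame length lacks evidence of activity. That is when scoring by frame can let you down, because an additional codon means an additional amino acid, and an enzyme may not tolerate it. If all we knew was that nine worked, twelve would have to wait for an assay.

Now look at where the laboratory gets its acetylated glycan. It comes from strains with nine and from strains with twelve. Both versions of the protein demonstrably do the job, and our collection contains no other in-frame version.

So we score in the usual way. Call nine and twelve ON, and call ten and eleven OFF. Add the two ON groups to get the predicted number, and divide by 110 if you want the fraction. Every isolate receives a call, and you need no further bench work to make this prediction.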